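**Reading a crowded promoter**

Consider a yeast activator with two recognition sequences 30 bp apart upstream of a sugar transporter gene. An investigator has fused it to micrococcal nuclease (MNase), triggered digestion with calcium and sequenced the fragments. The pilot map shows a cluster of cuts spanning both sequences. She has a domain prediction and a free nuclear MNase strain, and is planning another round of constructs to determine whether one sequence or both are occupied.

The obvious move is to shorten the linker so that cuts fall closer to each motif. Its flaw is that the linker starts at the protein's terminus, which need not be near DNA. If that terminus ends a long flexible tail, losing a few residues makes little difference. If another domain holds it aloft, the nuclease may no longer reach. The investigator risks getting either the same map or a blank one.

A sound design begins with the established linker of about 33 residues and mature MNase, residues 83–231. The triple FLAG epitope and cloning residues are part of that length and must stay. Next, examine what lies between the DNA-binding domain and each terminus. Position and flexibility there appear to matter more than linker length, so tagging the opposite end is the more promising way to alter the pattern.

Test every new fusion for calcium-dependent cleavage before deriving strains from it. For an abundant factor, genomic DNA should smear on a gel by about 2.5 minutes, while free MNase has barely acted. An intact fusion in healthy cells can still fail this test.

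For sequencing, take samples between 10 and 60 seconds and choose the best signal over background at known sites, typically 30–40 seconds for abundant factors. Digesting for minutes raises background and recruits weak motifs. At each base, calculate:

signal = (fusion ends × G / fusion fragments) − (control ends × G / control fragments)

Here G is genome size, and the fragment totals are mapped fragments.

Finally, average this signal around strong, isolated motifs facing the same way. A single site can yield one, two or even three peaks. Compare the cluster with this profile and mutate each motif separately.

The long linker is a tested default rather than an optimum. Evidence is limited to a few factors and does not separate length from composition, so assess any short linker beside the long one.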